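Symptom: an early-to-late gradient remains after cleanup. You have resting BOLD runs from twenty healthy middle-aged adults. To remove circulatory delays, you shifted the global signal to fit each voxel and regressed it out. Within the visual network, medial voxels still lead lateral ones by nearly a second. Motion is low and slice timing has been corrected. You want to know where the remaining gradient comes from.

The likely cause is that lateral cortex has a slower hemodynamic response. Such local differences probably outweigh blood travel time, and they delay network signals as well, so your regression could not remove them. Not every laboratory finds this, so verify it. Correlate the remaining lags with your original global lag map and with lags evoked by a wide-field checkerboard, which drives the region synchronously. If they agree, report probable response timing differences, and subtract the global lags as an approximate correction before interpreting any sequence as neural.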